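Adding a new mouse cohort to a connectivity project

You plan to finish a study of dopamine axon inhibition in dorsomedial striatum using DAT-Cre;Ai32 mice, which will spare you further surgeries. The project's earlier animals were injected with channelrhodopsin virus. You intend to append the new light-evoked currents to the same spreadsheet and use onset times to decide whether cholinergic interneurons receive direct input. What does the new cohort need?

Give the Ai32 cohort its own monosynaptic reference by recording spiny projection neurons under the same light, temperature and blockers as the interneurons. Dopamine axon inhibitory currents arrive later with the reporter allele than with virus, even under matched conditions. The old benchmark could therefore suggest a synapse that isn't there.

Add a route column to the spreadsheet and split all latency summaries by it. Time each sweep from the start of the flash to the start of the current, then compute a mean and standard deviation per cell. Examine these separately.

If responses are later than the viral ones but steady, check them against the Ai32 reference. A match with little jitter favours direct input, though it is not proof. Both routes give low jitter here, so steadiness does not exclude an offset. The offset may well reflect lower expression, but its cause is unsettled.

If responses are late, scattered and sometimes absent, suspect marginal stimulation or a polysynaptic path, and try varying light power first.

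Merge amplitudes, kinetics and rundown as needed, and keep the two sets of latencies apart.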